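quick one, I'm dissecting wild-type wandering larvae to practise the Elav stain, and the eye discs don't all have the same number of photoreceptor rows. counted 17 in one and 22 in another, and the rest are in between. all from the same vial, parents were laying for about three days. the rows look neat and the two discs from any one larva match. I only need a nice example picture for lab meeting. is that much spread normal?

Yes, that's completely normal. The morphogenetic furrow is still moving across the eye disc throughout the wandering stage, adding a new row roughly every one and a half to two hours. Your range of 17 to 22 rows therefore amounts to about eight to ten hours of development, which is what you'd expect among wandering larvae from a three-day lay. Neat rows and matching discs within each larva suggest that both the animals and your staining are fine.

For lab meeting, just pick the flattest, most evenly stained disc with no tears or folds. One with 20 or so rows will fill the frame nicely, but a clean 17 beats a creased 22. Take the whole disc at 20x, with anterior to the left by convention, and add a scale bar. If you're on a confocal, collect a short stack at about 1 µm steps through the Elav-positive nuclei and make a maximum projection, since the disc curves and a single plane tends to miss some clusters. Set the exposure on the bright posterior rows so they don't saturate. A 40x or 63x close-up makes a nice inset, showing the clusters gaining photoreceptors with distance behind the furrow.

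If you mount any more, remove the brain and mouth hooks at the last moment on the slide, so that they serve as handles during staining but don't prop up the coverslip.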